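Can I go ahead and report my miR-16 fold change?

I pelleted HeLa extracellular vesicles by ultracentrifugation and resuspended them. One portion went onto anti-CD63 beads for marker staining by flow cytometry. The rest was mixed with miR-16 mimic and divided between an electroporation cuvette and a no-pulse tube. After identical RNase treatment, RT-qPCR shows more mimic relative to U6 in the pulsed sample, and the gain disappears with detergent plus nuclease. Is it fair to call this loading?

Yes, it is. Antibody beads obscure loading when they contact the mimic and carry it through cleanup, which is when they need a poly(A) block beforehand. Your beads were used only for the flow cytometry portion, so they contributed nothing to the PCR signal. Keep your protocol and skip carrier, which can lower measured loading in free vesicles. Report E_mimic^ΔCt_mimic divided by E_U6^ΔCt_U6, with E as the per-cycle amplification factor and ΔCt as unpulsed minus pulsed. Your detergent control supports the interpretation that the extra mimic is enclosed.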